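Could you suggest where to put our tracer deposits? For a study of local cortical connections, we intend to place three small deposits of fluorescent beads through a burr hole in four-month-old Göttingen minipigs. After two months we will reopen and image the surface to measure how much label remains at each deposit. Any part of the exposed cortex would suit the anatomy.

Put the deposits toward the midline side of the opening, avoiding the sagittal sinus and surface vessels, and map each against those vessels. In young Yucatan minipigs, lateral viral injection sites lie under bone 1–3.5 months later, while medial ones remain visible. A covered deposit could pass for lost label. The evidence is limited and gives no safe margin, and your breed is untested, so check the map against the rim when you reopen. If bone hides a deposit, extend the hole and resecure any window before measuring it.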